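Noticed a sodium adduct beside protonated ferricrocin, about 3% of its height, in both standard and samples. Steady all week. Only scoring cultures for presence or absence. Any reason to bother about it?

No. A steady 3% sodium adduct is normal for ferricrocin in electrospray, usually from traces of sodium in glassware and solvents, and it won't affect presence or absence calls. Keep scoring on the protonated ion at the standard's retention time.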